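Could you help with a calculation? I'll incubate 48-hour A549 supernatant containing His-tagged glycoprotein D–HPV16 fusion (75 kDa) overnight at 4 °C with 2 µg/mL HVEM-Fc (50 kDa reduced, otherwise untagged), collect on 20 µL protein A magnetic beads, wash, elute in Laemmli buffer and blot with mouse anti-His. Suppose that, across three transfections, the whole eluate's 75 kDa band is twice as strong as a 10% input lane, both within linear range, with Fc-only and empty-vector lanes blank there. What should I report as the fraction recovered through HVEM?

Let's follow the fusion from the medium to the band. Anything retained in the cells or missing its His tag is invisible in both lanes, so our denominator is the tagged 75 kDa protein in the supernatant. Provided the input is a tenth of the volume we incubated, the eluate holds 2 × 10%, or 20%, of it.

Could it have arrived without HVEM? The fusion might stick to beads or Fc, but it would then appear when the same supernatant is pulled down with Fc alone, and that lane is blank. Could the band be a reagent? Laemmli buffer releases HVEM-Fc and perhaps some protein A, which can bind blotting antibodies. However, reduced HVEM-Fc runs at 50 kDa, and the empty-vector pull-down contains the same reagents with nothing at 75 kDa. Either artefact would need to give a band comparable to the input to matter, and our controls exclude that.

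Next we ask what gets left behind. Some fusion stays unbound, some may sit on HVEM-Fc that the beads miss, and some dissociates during washing. Little should survive the Laemmli elution. These losses could be substantial, but they are part of what recovery means. They only prevent us from calling the other 80% unable to bind.

Finally, both samples must transfer comparably. If the medium contains serum, a heavy albumin load just below 75 kDa could weaken the input band and inflate our ratio. That much albumin would usually distort the lane visibly, so a clean band and a normal total-protein stain leave little reason for concern.

We should report that about 20% of the input fusion was recovered through HVEM-Fc under these conditions, with no detectable recovery in the controls, giving the mean and spread of the three transfections. No background correction is needed.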